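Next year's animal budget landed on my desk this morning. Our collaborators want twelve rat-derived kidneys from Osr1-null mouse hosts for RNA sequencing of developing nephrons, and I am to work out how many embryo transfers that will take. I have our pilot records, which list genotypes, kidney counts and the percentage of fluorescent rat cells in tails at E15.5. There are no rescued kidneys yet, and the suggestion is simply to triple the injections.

Before multiplying anything, I need to ask whether a useful embryo could have reached our collection day. A null needs roughly 30–40% rat cells in its tail to make kidneys, and such embryos reportedly survive only to about E14.5. Tripling an E15.5 harvest could just triple the waste. I will look for missing high tail values in our records, although poor engraftment would also explain that.

The budget needs a small E13.5 pilot first. I will record who is alive, genotype everyone, and set kidney counts against tail flow cytometry. That gives me a local threshold, which I need because the accepted figures are weakly supported. If no nulls get into range, we must improve contribution before scaling up.

Then I can calculate transfers needed = 12 ÷ usable rescued kidneys per transfer, with an allowance for uncertainty. I will count a kidney as usable only after five to seven days on a filter in DMEM with 10% serum, staining spare ones for nephron markers. Our collaborators should hear now that they will receive cultured kidneys whose stroma is partly mouse.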